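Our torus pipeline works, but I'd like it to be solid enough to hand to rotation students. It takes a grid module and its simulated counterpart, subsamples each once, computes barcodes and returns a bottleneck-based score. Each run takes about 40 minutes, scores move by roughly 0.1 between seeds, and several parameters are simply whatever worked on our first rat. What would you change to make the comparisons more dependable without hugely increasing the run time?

I'd first run both datasets under two selection rules: the 15,000 most active movement vectors and 15,000 random ones. In open-field data, the first tends to favour the recorded torus and the second a plain Poisson simulation's, a bias that repeats won't remove. Report both, including any reversal. The likely reason is that high activity marks reliable oscillation peaks in recordings but chance spikes in the simulation. To check, add a control with all simulated rates multiplied by one shared, rectified sum of cosines at your spike spectra's peaks (typically near 4 and 8 Hz), scaled to average one. It should respond like the recording.

Then reduce each set by density to fewer points and repeat, since one draw can't separate a real difference from your 0.1 seed noise. H2 cost rises steeply with point count, so halving the points often pays for five or more repeats. Try 500, 700 and 900 points on one good and one marginal module, and take the smallest that keeps two H1 bars and one H2 bar distinct. Then report the mean and spread over about ten seeds, run in parallel, which should cut the uncertainty to roughly 0.03.

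Next, give the score a reference. Compare subsamples of the recording with each other to get a noise floor, and with circularly shifted data to see what failure looks like. Match cell count, firing rates, trajectory and duration in the simulation, and regenerate its spikes across repeats. Normalise both clouds by the same rule, because bottleneck distance depends on scale. It also reflects only the worst-matched bar, so report H1 and H2 separately, alongside the leading lifetimes. Caching barcodes lets you reuse them for all these comparisons.

For the inherited parameters, do a single sensitivity check on two other rats. Halve and double the smoothing width, activity cutoff and neighbourhood size one at a time, and try six, eight and ten principal components. Choose values where the torus is stable, rather than where the match to simulation is best, then freeze them and confirm on an untouched animal. If small subsamples lose the torus, keep the present size and run five seeds overnight.

For the handover, use one configuration file, pin package versions, and save the settings, seeds and a barcode plot with every result. Have each student start by reproducing a known torus and a shuffled negative control. Make sure they know that a torus missing under only one selection rule isn't absent, that seeds measure only the pipeline's noise, and that biological comparisons need replication across animals.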